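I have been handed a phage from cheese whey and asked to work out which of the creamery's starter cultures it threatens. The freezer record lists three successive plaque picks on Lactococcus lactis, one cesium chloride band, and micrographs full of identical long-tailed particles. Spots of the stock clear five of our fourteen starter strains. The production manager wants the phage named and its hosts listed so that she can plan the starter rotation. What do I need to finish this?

I see no genome in that record. Two distinct phages that look alike can stay together through three picks and a gradient, even recurring in single plaques. My five strains could therefore be two host lists combined. The evidence is too thin to say how often this happens, so I should check this tube.

I will sequence nuclease-treated particles from the stock that was spotted, assemble all clean reads de novo, and inspect every viral contig, its coverage and the unmapped reads. If deep sequencing gives one genome explaining essentially all viral reads, I can name one phage, within the detection limit.

If several appear, I need specific primers for each, to test fresh single-plaque lysates and the uninfected host, which might carry a prophage. I will propagate and resequence any lysate with one marker. Markers that stay together mean reporting co-occurring phages.

I also need dilution plating on the five strains, plus genome-specific quantitative PCR for a mixture, to see which member multiplies. Today I can tell the manager only that this stock clears five starters and may contain several phages.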